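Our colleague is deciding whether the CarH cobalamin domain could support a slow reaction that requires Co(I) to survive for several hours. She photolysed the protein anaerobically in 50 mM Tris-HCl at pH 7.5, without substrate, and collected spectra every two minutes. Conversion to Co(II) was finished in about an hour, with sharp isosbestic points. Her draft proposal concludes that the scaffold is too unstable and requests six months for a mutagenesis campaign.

Approving this proposal could commit six months to correcting a limitation that belongs partly to the solution. CarH loses Co(I) more quickly in Tris than in phosphate, so her measurement understates what the scaffold can do. Sharp isosbestic points support a clean conversion, but they do not identify what drives it.

She should first exchange a portion thoroughly into 50 mM sodium phosphate and 100 mM NaCl at pH 7.5. She should run it next to the Tris sample, keeping pH, ionic strength, temperature, degassing and light exposure equal. After recording the fall at 388 nm and the rise at 475 nm, she can fit exponential traces to A(t) = A∞ + ΔA·exp(−kt). The fraction surviving a reaction time T, before any consumption by substrate, is exp(−kT).

The phosphate value should guide the decision. No established factor converts one buffer's lifetime into another's, so phosphate may or may not provide enough time. If mutants are still needed, she should rank them against the parent protein in the same buffer.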